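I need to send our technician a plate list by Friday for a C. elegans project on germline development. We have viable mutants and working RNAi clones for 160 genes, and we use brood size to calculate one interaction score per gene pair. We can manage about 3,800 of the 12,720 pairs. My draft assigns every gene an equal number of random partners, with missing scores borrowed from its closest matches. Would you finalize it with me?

A map rushed out from that draft could borrow scores from genes that only look alike by chance. Each gene would have nearly 48 measurements, but any two would have only about 14 partners in common. That overlap follows 160 × 0.3², so it falls with the square of coverage, and equalizing the counts doesn't raise it.

Because you're skipping well over half the pairs, give all genes the same partners. Have a random number generator choose 23 reference genes. Test them against the remaining 137, which takes 3,151 pairs, and among themselves, which takes 253. Comparisons now rest on 23 shared scores, so repeat failed reference plates where possible.

Put the last 396 assays into random pairs within the 137. Use these solely to judge the finished predictions, because cross-validation on reference pairs may misrepresent the untested block.

The overlap explanation is unproven, and this layout doesn't always come out ahead. If you can find a similar, nearly complete dataset before Friday, thin it to 30% several times under each scheme and compare prediction accuracy.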